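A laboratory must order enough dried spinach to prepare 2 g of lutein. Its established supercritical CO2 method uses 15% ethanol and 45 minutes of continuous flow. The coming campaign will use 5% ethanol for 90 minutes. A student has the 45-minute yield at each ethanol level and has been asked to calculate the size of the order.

Question 1. Can the established yield set the order?

No. Less ethanol may lower the yield plateau, leaving the order too small despite longer runs.

Question 2. What should the student measure?

She should collect fractions through 90 minutes under both conditions and estimate each plateau separately. Evidence is mixed: weaker fluids sometimes stall and sometimes nearly catch up.

Question 3. How much spinach is needed?

Divide 2 g by the 5% method's own 90-minute yield per gram. Assume roughly 1.1 times its 45-minute yield only if its curve has already flattened.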